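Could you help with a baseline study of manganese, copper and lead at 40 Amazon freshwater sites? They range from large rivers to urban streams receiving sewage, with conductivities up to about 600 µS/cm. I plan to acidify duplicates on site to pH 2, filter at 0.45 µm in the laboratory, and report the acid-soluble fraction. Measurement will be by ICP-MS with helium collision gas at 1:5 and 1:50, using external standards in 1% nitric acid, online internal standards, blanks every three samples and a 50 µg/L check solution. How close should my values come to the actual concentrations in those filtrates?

The instrument counts ions at each mass, so the question is whether anything in these waters changes the ion yield or supplies counts when the metal is absent.

Salts and organic matter could make samples respond differently from clean standards. However, 600 µS/cm corresponds to roughly 400 mg/L of dissolved solids, or 80 mg/L after fivefold dilution. Serious suppression generally needs something approaching 1,000 to 2,000 mg/L. Even blackwater or sewage would leave only around ten to a few tens of mg/L of carbon after dilution, and the plasma destroys the complexes that it forms with metals. I would expect effects of a few percent, mostly corrected by your internal standards. Agreement between the two dilutions will check this wherever both are quantifiable.

With no metal present, you could still see argon-sodium at copper-63 and potassium oxide or argon-based ions at manganese-55. At these salt levels, helium collision should reduce them to negligible or near-blank signals, and agreement between copper-63 and copper-65 would confirm that for copper. Lead has little interference, and summing masses 206, 207 and 208 handles isotopic variation.

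The more practical limit is low concentration. Lead at 0.1 µg/L becomes 0.002 µg/L at 1:50, where the blank may matter, and a 50 µg/L check says little about that range. Your blanks should reveal this limit, particularly if some pass through the bottles, acid and filters.

I would expect your values to fall within roughly 5 to 10% of the actual filtrate concentrations when comfortably above the quantification limit, with larger relative errors for the lowest lead and copper. Use 1:5 for those, and 1:50 for high manganese. Acidifying before filtration releases some particle-bound metal, but that belongs in the acid-soluble fraction you intend to report, so the plan is sound.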